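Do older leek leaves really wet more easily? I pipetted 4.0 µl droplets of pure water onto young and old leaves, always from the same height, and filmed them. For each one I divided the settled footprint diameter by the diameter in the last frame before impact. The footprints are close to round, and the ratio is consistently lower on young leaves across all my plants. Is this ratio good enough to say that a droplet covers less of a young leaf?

Yes, the ordinary spreading factor suits this comparison.

The time to distrust it is when you compare pipetted liquids with different amounts of surfactant. Those droplets can hold air bubbles, which increase the diameter seen in flight. If one liquid holds more air than another, its ratio is pushed down even when it wets a larger patch.

You used pure water throughout, so there is no surfactant to stabilise bubbles. Both groups of leaves also received the same liquid, dispensed in the same way, and the age of a leaf cannot alter a droplet that has yet to touch it. Your denominators are comparable, and with round footprints a smaller ratio means a smaller wetted area.

Keep β = D/D₀ as you have calculated it. Average the droplets for each leaf age within each plant, then compare young with old using plants as the replicates. Report the difference and its uncertainty along with droplet volume and release height. Under those conditions, you can say that water covers less of the young leaves.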